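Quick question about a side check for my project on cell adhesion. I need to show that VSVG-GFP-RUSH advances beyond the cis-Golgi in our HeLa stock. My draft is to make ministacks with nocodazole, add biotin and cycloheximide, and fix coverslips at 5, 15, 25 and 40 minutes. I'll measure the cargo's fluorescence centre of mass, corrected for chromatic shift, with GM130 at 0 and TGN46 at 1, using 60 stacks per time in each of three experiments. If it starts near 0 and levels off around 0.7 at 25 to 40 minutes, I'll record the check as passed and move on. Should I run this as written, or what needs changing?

The recorded quantity is the cargo's mean position along the axis from GM130 to TGN46. The required claim is only that cargo advances beyond the cis-Golgi, so the issue is whether that mean could move from 0 to 0.7 without such progress.

A centre of mass pools all the cargo in a stack. A value of 0.7 could represent one population in the later cisternae, or a mixture of earlier and later populations. That ambiguity would matter for identifying the exit compartment, but both readings place substantial cargo beyond GM130. Likewise, a plateau below 1 does not imply failure, since cargo can leave the stack without its mean ever coinciding with TGN46.

Loss of fluorescence from nearby ER exit sites could move the mean as the ER empties. However, if the Golgi cargo remained in the cis compartment, removing that background would leave it near 0, rather than at 0.7. Cycloheximide limits newly made cargo that would blur the time course. Chromatic shift is corrected, and any remaining fixed offset would not produce a progressive, trans-directed movement across differently oriented stacks.

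The compartments lie close together, but fluorescence centres can be located much more precisely than the optical resolution limit. Sixty stacks per time in three experiments is ample for a shift spanning most of the axis. Nocodazole disperses the ribbon while preserving polarised, transport-competent stacks, so it is unlikely to create forward transport in cells otherwise incapable of it.

Run the check as written. A start near 0 followed by a plateau around 0.7 would show with high confidence that the reporter advances beyond the cis-Golgi in this HeLa stock, and can be recorded as a pass.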